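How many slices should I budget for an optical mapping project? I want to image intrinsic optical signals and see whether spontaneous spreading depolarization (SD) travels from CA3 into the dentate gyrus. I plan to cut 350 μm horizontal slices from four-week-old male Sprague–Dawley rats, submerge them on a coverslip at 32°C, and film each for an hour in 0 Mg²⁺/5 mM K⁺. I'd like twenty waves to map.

**Best answer:** Budget about 25 slices plus spares, but cut them from C57BL/6 mice aged three to five weeks and support them so that solution flows both above and below.

Those two choices largely determine whether you have anything to film. Under your other conditions, roughly four in five mouse slices develop SD within the hour with dual flow. With flow over the top alone, expect one in five, which pushes your budget to around a hundred slices. Rats like yours give little or no SD even with dual flow, although most of their slices produce seizure-like events. Their rate on a coverslip isn't established, so I wouldn't build a project on it.

Keep your thickness, temperature and solution, and perfuse at 5–7 mL/min. Place a DC electrode in CA3 to confirm each optical wave by its slowly recovering negative shift of a few millivolts. A slice usually gives just one SD, around the half hour on average, and you can't predict the moment.

Order mice, fit a dual-flow chamber and film the entire hour.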